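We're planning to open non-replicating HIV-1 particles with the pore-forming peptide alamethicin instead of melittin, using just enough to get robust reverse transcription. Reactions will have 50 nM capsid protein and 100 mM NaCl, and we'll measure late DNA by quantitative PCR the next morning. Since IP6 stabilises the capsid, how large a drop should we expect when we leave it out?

I can't promise any drop. Your prediction assumes that the thing you remove is the only thing maintaining the outcome. When a different mechanism can take over, the endpoint barely moves. Yeast that can't divide their mitochondria, for example, still keep protein aggregates out of their buds, because the mitochondria form nets that concentrate them. Division then looks unimportant.

Your alternative support could be the perforated envelope. If it continues to protect the core, you'll see a small drop and may conclude that these capsids hardly need IP6. With melittin at your particle input, doses below about 2.5 µg/mL can give late products without added IP6. Residual membrane is the suggested cause, though it hasn't been demonstrated, and neither the effect nor that number necessarily transfers to alamethicin.

A dose sufficient for synthesis may be insufficient for IP6 dependence, so measure both. Run a series upward from your intended alamethicin dose, with and without 40 µM IP6 at each point. Include a melittin pair near 10 µg/mL as a reference. Masking should show as a selective decline in the unsupplemented tubes. If so, use a dose where the ratio between the paired tubes is high and steady and the supplemented yield is strong.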